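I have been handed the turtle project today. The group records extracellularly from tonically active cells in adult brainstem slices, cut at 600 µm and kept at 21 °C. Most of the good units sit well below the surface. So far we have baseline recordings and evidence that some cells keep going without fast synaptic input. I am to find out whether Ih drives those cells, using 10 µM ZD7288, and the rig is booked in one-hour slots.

What I need first is the time it takes for Ih to disappear in this tissue. In similarly thick, cool spinal slices, that concentration can take 70–90 minutes, probably partly because of slow penetration. Within a one-hour slot, I could easily call a cell resistant while it still had enough Ih to fire. Even a flat firing rate would not tell me that block was finished.

The spinal figure rests on little evidence and may not transfer to turtles, so I will voltage-clamp a few cells at our usual depth, temperature and flow. I will step from −60 to −130 mV for 1.5 seconds, take steady-state minus instantaneous current as Ih, and follow 1 − I(t)/I(baseline) through the application. The time at which this flattens near one will set my exposure.

For now, I will book enough time for 10 minutes of baseline, 30 of synaptic blockers and 90 with ZD7288 added, comparing the last five minutes of the two treatments. I also need equally long vehicle runs and waveform checks, since a fading unit could pass for a silenced one.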